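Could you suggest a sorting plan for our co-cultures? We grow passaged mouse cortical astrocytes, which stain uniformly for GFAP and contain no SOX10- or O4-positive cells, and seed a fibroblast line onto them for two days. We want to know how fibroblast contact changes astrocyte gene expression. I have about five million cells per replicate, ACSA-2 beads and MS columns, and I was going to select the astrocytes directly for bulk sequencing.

Direct selection suits your material. A preliminary anti-O4 depletion is useful with freshly dissociated juvenile forebrain, where oligodendrocyte-lineage cells can follow astrocytes onto the ACSA-2 column and hold purity to around 60%. Your starting cultures lack that lineage, and a fibroblast line will not introduce it.

Harvest a single-cell suspension, block, and label with ACSA-2 beads as the datasheet directs. Wash the cells, load the column, rinse it and elute away from the magnet. Save a little for your routine purity check and lyse the remainder.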